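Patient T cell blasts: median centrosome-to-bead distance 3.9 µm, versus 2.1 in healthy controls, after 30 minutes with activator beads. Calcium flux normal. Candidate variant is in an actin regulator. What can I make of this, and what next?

This suggests impaired centrosome polarization with broadly intact proximal TCR signaling. An actin regulator is plausible, since actin remodeling supports both adhesion and centrosome movement, but the result doesn't yet implicate the variant. Calcium flux triggered by soluble antibody can also be normal despite poor synapse formation.

First, repeat on an independent blood draw with two or three controls matched for shipping, expansion day and CD4/CD8 composition. Fix at 5, 15, 30 and 60 minutes to distinguish delayed, absent and unsustained polarization. Stain pericentrin and F-actin, and score about 50 single-bead conjugates per condition, blinded and in 3D. Normalize distance to cell diameter, since larger blasts can give longer distances.

Primary T cells can engulf beads, which may then lie near the centrosome without polarization, so greater uptake in controls could contribute to your gap. Count engulfed or deeply wrapped beads per donor in those stacks, and measure distances only to confirmed external beads. If uptake is common, score polarization on anti-CD3-coated glass instead.

Use the bead samples to count conjugates and actin cups too. Few conjugates or weak cups favor an adhesion or actin assembly defect, which you can pursue through spreading on anti-CD3 plus ICAM-1. Normal cups with a distant centrosome point toward translocation or anchoring.

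Meanwhile, check population frequency, family segregation and protein abundance, remembering that a missense protein may be expressed normally. The strongest causal test is rescue with the wild-type gene, or correction of the allele if it could act dominantly. If patient cells are scarce, knock the variant into healthy donor T cells. Freeze early blasts now so you have material for either route.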